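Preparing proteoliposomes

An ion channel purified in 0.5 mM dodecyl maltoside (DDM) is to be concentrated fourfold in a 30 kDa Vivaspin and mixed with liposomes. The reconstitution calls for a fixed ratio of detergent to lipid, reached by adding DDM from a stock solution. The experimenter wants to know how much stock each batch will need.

The addition depends on how much DDM the concentrated protein brings with it, and neither the buffer recipe nor the concentrator's cutoff gives that amount. In this device, protein-free 0.5 mM DDM roughly triples over a four- to fivefold spin. Counting it as unchanged leads to too much stock.

A 50 kDa polyethersulfone Vivaspin avoids this buildup and is the better choice if it retains the channel. With either device, first spin buffer alone at the planned starting concentration, fold concentration n and temperature. Assay feed and retentate, for example by proton NMR against 1 mM DSS, and calculate cf = (final − initial)/[(n − 1) × initial].

As a first estimate for matching runs, take free DDM as initial × [1 + cf × (n − 1)]. Multiply by the retentate volume and add bound detergent, usually under 2 g per gram of protein, in consistent units. Confirm once with the real sample, since protein or lipid may alter retention.

Convert the required ratio to a target concentration in the mixture, then add stock volume = (target × mixture volume before addition − detergent amount present)/(stock concentration − target).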